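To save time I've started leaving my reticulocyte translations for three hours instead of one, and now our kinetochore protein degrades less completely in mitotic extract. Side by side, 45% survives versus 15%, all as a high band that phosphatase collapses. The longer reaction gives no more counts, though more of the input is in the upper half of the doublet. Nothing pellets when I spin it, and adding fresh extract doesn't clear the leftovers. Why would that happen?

Most likely kinases in the reticulocyte lysate are giving your protein a head start towards a hyperphosphorylated form that resists destruction. If partial phosphorylation triggers degradation but full phosphorylation protects, molecules that enter the extract already modified reach safety sooner, so more escape. Translation is largely over by an hour, so the extra time only ages the product, which fits the growing upper band. The spin argues against large aggregates, and the fresh extract against exhausted machinery. Go back to one hour, then snap-freeze single-use aliquots.

That mechanism needs confirming for your protein, so there are three possibilities worth separating:

1. The phosphorylation itself protects, perhaps by blocking a degron. Treat the three-hour product with alkaline phosphatase on agarose beads for 30 minutes at 37°C, alongside untreated and plain-bead controls and treated one-hour product. Use beads because soluble phosphatase carries over and can disturb the mitotic state. Pass every portion through a desalting spin column in 20 mM Tris-HCl, pH 7.5, to remove any beads, then add 2 µl to 18 µl of extract. A later high band and restored degradation would be good evidence.
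2. The protein slowly folds, oligomerises or binds a lysate partner that hides the degron, and the phosphate is incidental. This remains possible because mitotic extract might phosphorylate any survivor. Suspect it if dephosphorylation doesn't help, and compare the two translations on a sucrose gradient or by gel filtration. A shorter translation is still the fix.
3. Aged lysate interferes with the reaction, which is least likely. Mix one-hour product with a blank translation incubated for three hours. If that protects it, use less lysate or desalt it.

I'd do the phosphatase and mixing tests together, running the treated input too, to confirm that its upper band collapses. Include a translation stopped with cycloheximide at one hour and split between ice and two more hours at 30°C. If only the warm half becomes resistant, the change happens after synthesis.

Check whether the upper fraction of each input predicts the fraction surviving. If so, your usual 15% may be the same species, and a 30 to 45 minute translation or routine bead treatment could reduce it. If phosphatase restores destruction, map the sites with alanine mutants, then test those in cells, since the protection could be peculiar to this assay.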